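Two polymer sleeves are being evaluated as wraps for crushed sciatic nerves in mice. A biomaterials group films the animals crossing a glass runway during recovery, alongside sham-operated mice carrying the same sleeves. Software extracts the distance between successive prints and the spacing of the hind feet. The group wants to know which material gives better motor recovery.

Every footprint reflects both what a limb can do and how much load the animal will tolerate on it. As a sketch, write stride loss as L = W + G, where W comes from weakness and G from guarding.

Between materials, ΔL = ΔW + ΔG. A sleeve that reduces weakness but increases pain makes ΔW negative and ΔG positive. Whenever the second outweighs the first, the stronger mice have shorter strides. Stance width is similarly ambiguous.

Two unknowns require further measurements. To learn whether G plausibly differs, test touch and heat sensitivity in the affected paw at baseline and every two weeks, including in shams. To isolate W, remove the load by measuring endpoint swim speed over uninterrupted stretches without wall contact. Corroborate it with the mean of three accelerating rotarod trials, postponing training until the endpoint because exercise might itself change W.

It follows that materials should be ranked on those two performances relative to shams, with sensitivity and gait reported apart. This extends sparse cord compression evidence, so test it: non-sedating pain relief should shrink G and leave W.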